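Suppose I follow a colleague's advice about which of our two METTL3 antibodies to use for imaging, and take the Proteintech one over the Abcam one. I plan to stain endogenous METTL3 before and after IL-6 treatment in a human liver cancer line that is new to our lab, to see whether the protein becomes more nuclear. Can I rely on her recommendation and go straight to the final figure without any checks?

You can rely on her choice, provided the vial is 15073-1-AP, but a new line still needs controls. In cultured cells, that antibody reveals nuclear and cytoplasmic METTL3. Abcam ab195352 reveals little beyond the nucleus, so it would hide the very pool that IL-6 draws inward. Both pass knockdown validation, and you have no need to repeat the comparison between them.

What remains to be shown is that the cytoplasmic fluorescence in your particular cells is METTL3. Use 15073-1-AP at 1:100 on control and METTL3-knockdown coverslips, and trust only signal that weakens with knockdown. Then blot nuclear and cytoplasmic fractions from untreated and IL-6-treated cells, using either antibody. Should the images show nothing outside the nucleus while clean cytoplasmic extract gives an obvious band, believe the band. If the cells transfect readily, follow Myc-tagged METTL3 with anti-Myc too.

Go ahead with her antibody, and build the knockdown and fractionation into your first run.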